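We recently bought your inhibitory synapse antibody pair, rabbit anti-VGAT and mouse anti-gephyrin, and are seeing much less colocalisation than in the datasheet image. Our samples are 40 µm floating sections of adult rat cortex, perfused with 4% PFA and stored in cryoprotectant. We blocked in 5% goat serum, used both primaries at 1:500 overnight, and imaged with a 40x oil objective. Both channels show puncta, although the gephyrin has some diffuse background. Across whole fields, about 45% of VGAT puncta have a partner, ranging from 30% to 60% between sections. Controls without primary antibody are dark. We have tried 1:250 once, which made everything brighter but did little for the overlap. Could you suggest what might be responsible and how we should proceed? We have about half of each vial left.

The likeliest cause is that fixation is masking some of the gephyrin, which would explain the diffuse background and why extra antibody did not help. Uneven penetration could add to the variation between sections.

Before using more antibody, take a z stack from an existing slide with a 60x or 63x oil objective, if available. If pairing falls with depth, penetration is limiting, so analyse a consistent zone about 2 to 6 µm below the surface. Also score adjacent puncta, with centres within about 500 nm, because these proteins lie on opposite sides of the synapse and pixel overlap undercounts them.

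Next, compare neighbouring sections with and without retrieval in 10 mM citrate, pH 6, at 80°C for 30 minutes. Wash out the cryoprotectant thoroughly, include 0.3% Triton in the block and antibody solutions, and incubate at 1:500 for 48 to 72 hours at 4°C. At 250 µl per well, each needs only 0.5 µl of each antibody. Sharper gephyrin puncta and better pairing after retrieval would confirm masking.

If that fails, try tissue postfixed for only one to two hours, or fresh frozen sections fixed briefly. Expect most VGAT puncta, though not all, to have a partner. If pairing stays low, please send us the lot numbers, fixation times and a raw stack so we can investigate.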